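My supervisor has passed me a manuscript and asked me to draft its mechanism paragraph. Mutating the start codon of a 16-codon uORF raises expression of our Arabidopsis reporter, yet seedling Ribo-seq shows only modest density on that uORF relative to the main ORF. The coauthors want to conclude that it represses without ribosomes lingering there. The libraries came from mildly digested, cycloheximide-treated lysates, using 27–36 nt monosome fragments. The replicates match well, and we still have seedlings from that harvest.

This argument assumes that we would have seen lingering ribosomes, and I am not sure we would. A ribosome waiting with a vacant A-site protects about 21–25 nt, below our cut. Such footprints occur even with cycloheximide, usually as a small share but sometimes approaching half. They can be enriched over starts, roughly the first 25 codons and stops, which covers our entire uORF. We also discarded any disomes. Matching replicates would simply share both losses.

The positional evidence is mostly from one lab, others have mixed results, and the uORF bias has not been tested directly. I need to measure it before writing.

1. I will titrate RNase I so that gradients retain monosome and disome peaks. The essential change is to excise 20–38 nt from monosomes, and I will also take 50–75 nt from disomes.
2. I will map both ends of each read length around stop codons to define the classes. Short reads should start where long ones do and end about 8–12 nt earlier.
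3. I will check short-read periodicity, normalize each class on its own, and look for enrichment at starts, early codons and stops. A small short-read peak would not mean failure.
4. I will calculate short, long and combined reads per codon for both ORFs. Dividing the combined uORF-to-main-ORF ratio by the long-only ratio gives the bias for this gene.
5. I will examine disomes separately at the uORF stop. A 5′ end about 30 nt upstream of the monosome 5′ end indicates a collision, while 33 or 36 nt indicates a gap of one or two codons.

If the ratio barely moves and no queue appears, the coauthors' reading is better supported. Until then, my draft will give the ratio with its 27–36 nt window, say that true relative occupancy is probably higher, though perhaps only slightly, and leave pausing open.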